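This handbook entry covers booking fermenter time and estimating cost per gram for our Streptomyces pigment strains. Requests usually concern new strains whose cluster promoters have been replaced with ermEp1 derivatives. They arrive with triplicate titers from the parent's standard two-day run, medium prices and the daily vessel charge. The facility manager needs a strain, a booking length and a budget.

A two-day titer records only what has accumulated by then. Replacement promoters can delay production and prolong it by days.

1. Sample parent and candidates in triplicate every 12 h for at least 96 h, continuing to a plateau. Evidence for the delay is limited, so check each strain.
2. At each time, divide total run cost by recoverable grams, because extra product must pay for extra days.
3. Book the cheapest strain and harvest combination per gram, since the parent's schedule may make the best candidate look expensive.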